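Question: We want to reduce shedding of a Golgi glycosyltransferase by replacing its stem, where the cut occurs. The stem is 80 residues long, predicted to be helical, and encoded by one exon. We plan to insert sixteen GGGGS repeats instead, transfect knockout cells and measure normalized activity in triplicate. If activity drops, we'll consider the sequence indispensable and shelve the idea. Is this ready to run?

Best answer: Your decision rests on one alteration to a part that has several jobs. Knock out two jobs at once, and the one you were thinking about looks more necessary than it is. Microbiologists meet this when they strip calcium from Clostridioides difficile spores to test it as a germination signal. Germination stops, but probably because traces of calcium are also needed as a cofactor.

Besides carrying a sequence, your stem holds the catalytic domain off the membrane. At 1.5 Å per helical residue it spans around 120 Å, while your linker could extend to 280 Å. You might lose half the activity through that choice of linker and shelve a sound idea.

Expand the order first, because the same number of residues doesn't mean the same length. A linker can be too long as easily as too short, and about half the native count can rescue where the full count doesn't. Evidence for the best length is thin, so try one, nine and sixteen repeats beside wild type. Include cleaved forms that retain the catalytic domain when measuring abundance, and apply your decision rule only to the best performer.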